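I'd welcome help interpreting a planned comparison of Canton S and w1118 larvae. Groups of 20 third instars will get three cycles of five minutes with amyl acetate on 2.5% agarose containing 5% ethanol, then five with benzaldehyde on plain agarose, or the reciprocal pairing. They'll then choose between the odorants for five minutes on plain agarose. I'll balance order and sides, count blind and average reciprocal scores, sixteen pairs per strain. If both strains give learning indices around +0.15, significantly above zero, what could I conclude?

Let's work out what could survive the reciprocal averaging. A fixed preference for amyl acetate or benzaldehyde cancels, and we have balanced order and sides. Transfers, agarose and any odorant absorbed by the dishes are common to both pairings. A positive index therefore means that choice depends on which odour accompanied ethanol.

Could ethanol produce that without being a reward? It is also a solvent, so it might hold more odorant in the agarose and reduce exposure. If larvae then habituated less to the paired odour, they could prefer it later, and that would survive averaging. But on the usual scale, +0.15 means a difference of about 15 percentage points in odour choice between reciprocal groups. Five percent ethanol is only about two molecules in a hundred, so the gel remains essentially aqueous, and the odour source keeps replenishing the air. Such a modest exposure change is unlikely to create that much differential habituation.

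Ethanol also enters the larvae and could affect movement. However, we give only fifteen minutes in total at a concentration found in fermenting fruit, and both reciprocal groups get the same dose. Sluggishness would tend to shrink the score, and neither it nor ethanol carried on the larvae would direct them towards the paired odour. Testing on plain agarose suits an appetitive memory, since larvae express it by searching for a reward that is absent.

We can reasonably conclude that 5% ethanol acts as a reward supporting modest, short-term associative odour learning in both Canton S and w1118 larvae. Normal white function is therefore not essential for this learning under these conditions. Similar scores suggest no large strain difference, with the confidence interval on that difference telling us how large a gap remains possible. The experiment leaves open whether the reward comes from ethanol's smell, taste, calories or pharmacological action.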